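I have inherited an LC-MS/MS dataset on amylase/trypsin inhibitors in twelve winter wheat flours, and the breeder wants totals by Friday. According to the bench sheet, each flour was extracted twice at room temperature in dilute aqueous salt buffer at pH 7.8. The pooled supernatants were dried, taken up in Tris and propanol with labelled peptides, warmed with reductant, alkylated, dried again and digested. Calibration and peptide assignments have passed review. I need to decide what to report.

Flagging these totals as low because I spotted propanol would misread the sheet. The shortfall in 0.19 and 0.53 is associated with extracting flour in hot propanol and then precipitating with acetone. Even that varies among laboratories, and I would check it with paired extractions. Here, mild aqueous buffer did the extracting, and propanol entered only afterwards. I will calculate mg/g as usual, multiplying each inhibitor's nanomoles in the whole extract by its mass in kDa and dividing by milligrams of flour. Then I will sum them and state the extraction used.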